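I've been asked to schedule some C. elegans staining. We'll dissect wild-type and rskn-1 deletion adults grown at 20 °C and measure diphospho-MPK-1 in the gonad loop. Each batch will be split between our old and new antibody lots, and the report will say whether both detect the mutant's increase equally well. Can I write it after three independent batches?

I'm measuring a mark partway along a process, and such marks can look excellent when the end product is lacking. Mouse leukemia virus cores, for example, can be kept intact in a tube and still copy their RNA poorly, for unknown reasons.

This mutant invites that error. Its bright loop suggests excess signaling, yet it suppresses activated Ras and enhances weak mpk-1. The small oocytes of Ras mutants are tied to early pachytene activation instead.

For that to hurt me, though, my conclusion would have to concern pathway output. Mine concerns whether two antibody lots see the same phosphorylated protein, which is there whatever it accomplishes. I'll schedule the three batches, compare mutant-to-wild-type ratios between lots at matched settings, and write the report.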